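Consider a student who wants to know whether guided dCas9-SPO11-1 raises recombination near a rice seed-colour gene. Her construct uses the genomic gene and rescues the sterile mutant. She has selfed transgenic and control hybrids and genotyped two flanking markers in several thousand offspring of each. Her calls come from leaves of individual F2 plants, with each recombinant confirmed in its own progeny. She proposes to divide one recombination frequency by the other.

Should she subtract anything first? Recall when subtraction matters. In digital PCR on pollen nuclei, false recombinants can turn up about as often as real crossovers in a short interval. They inflate both rates and squeeze the ratio toward one, so we measure them with mixed parental pollen.

Now look at where her calls come from. Each belongs to a whole plant that passed its recombinant chromosome to its offspring. These are inherited crossovers, and a pollen mixture would measure the errors of an assay she never used.

Her calculation is therefore right. For each population, she counts recombinant chromosomes and divides by twice the number of plants, since every F2 records two meioses. She then divides the transgenic frequency by the control frequency and gives a confidence interval, which will be wide if recombinants are few.

She may well find no increase. Evidence for this kind of targeting is sparse, and different groups get different outcomes. If she does see one, she should repeat the comparison with siblings that carry the fusion without guides.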